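An inhibitor can act at more than one point on the way to a measurement, and the measurement won't tell you which action mattered. I'd like you to have an example in mind before we discuss your proposal.

People studying how cells swallow DNA nanostructures often pretreat them with endocytosis blockers and measure what gets inside. But the treated cells can also hold fewer particles on their surface, and nobody knows why. Some of the apparent failure to swallow may simply be failure to catch.

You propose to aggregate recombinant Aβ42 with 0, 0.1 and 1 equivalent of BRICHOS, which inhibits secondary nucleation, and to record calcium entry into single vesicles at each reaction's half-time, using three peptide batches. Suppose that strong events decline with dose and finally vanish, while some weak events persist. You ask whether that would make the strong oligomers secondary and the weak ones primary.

Your signal also has two requirements, and you are assuming that the treatment touches only one, so any damage to the other will be misattributed. Particles must attach and then enter, and oligomers must form and then permeabilise. If BRICHOS hinders permeabilisation, secondary nucleation gets undeserved credit. Unlike the cell biologists, who can stain surface particles, you can't see your hidden quantity, since inactive oligomers give no events.

For Aβ42, your reading would be backwards. The strong population is mainly primary and is neutralised by BRICHOS, while the partly surviving weak one is secondary. Complete loss should itself alert you, because blocking fibril surfaces leaves primary production running. Please don't write even "probably secondary". Write that the origin is unresolved.

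Then compare each population's rise with the fibril curve, run a reaction with 2% seeds, and try an inhibitor of unrelated chemistry. Expect the strong events to come early, dwindle with seeding and withstand the second inhibitor.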